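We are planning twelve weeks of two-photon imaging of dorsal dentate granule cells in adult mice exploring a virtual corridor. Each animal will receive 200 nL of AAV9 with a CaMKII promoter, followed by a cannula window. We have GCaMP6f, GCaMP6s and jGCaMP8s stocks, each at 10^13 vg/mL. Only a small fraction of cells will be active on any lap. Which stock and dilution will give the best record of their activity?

Begin with how the record arises. Roughly, detected event rate equals true event rate multiplied by detection probability. A slow, sensitive indicator raises the second factor, which makes it the obvious choice only if the first stays fixed.

In granule cells it may not. Strong GCaMP6s or jGCaMP8s expression can raise excitability, possibly through calcium buffering. Because these cells gate input to the hippocampus, generalized seizures can result, and with jGCaMP8s they can kill. Missed events weaken a measurement, but epilepsy changes the circuit itself. The procedure follows from that difference.

1. Select GCaMP6f, which rarely causes seizures when delivered comparably. A different promoter is no dependable substitute for this choice.
2. Minimize the dose, which is volume times titer. Here 2 × 10^-4 mL at 10^13 vg/mL delivers 2 × 10^9 vg, a risky amount for slow indicators. Try, for example, fivefold, twentyfold and fiftyfold dilutions for twelve weeks with the cannula, and keep the lowest usable dose. If you need a slow indicator, this pilot is essential. Fiftyfold dilution greatly reduces the risk from GCaMP6s, but you must establish whether it images well.
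3. Monitor throughout, because seizures usually cluster at weeks 6–8 and then wane, and implants may bring them forward. Record 24–48 hours of EEG, EMG and video weekly in pilots and GFP controls.
4. Compute 19–23 Hz EEG power in 5-second windows stepped by 2 seconds. Flag excursions above 2–3 standard deviations and confirm each visually.
5. Search population fluorescence for very large events with a gradual build-up, fast rise, long plateau and decline. Imaging covers too little time to replace EEG.
6. Report affected mice and analyze them separately. Before attributing any change to learning, compare it with untrained mice equally long after injection.

The evidence is narrow and does not prove GCaMP6f harmless, so let your own pilot recordings confirm the choice.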